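How can a result pass its checks and still fail to repeat?

In computational chemistry, a ring in an excited molecule may be labelled antiaromatic by one approximation and nonaromatic by a fuller treatment of its electrons. The discrepancy has no established explanation, and a satisfactory spin diagnostic within the first calculation does not exclude it.

In marine ecology, RNA can suggest that a plankton species turns from photosynthesis to feeding in summer, yet another reference database erases the change. Genes missing from a reference probably look silent. Resampling the reads cannot help, because every resample consults the same reference.

Each check operates inside the very choice on which the answer depends. The following worked case applies this observation.

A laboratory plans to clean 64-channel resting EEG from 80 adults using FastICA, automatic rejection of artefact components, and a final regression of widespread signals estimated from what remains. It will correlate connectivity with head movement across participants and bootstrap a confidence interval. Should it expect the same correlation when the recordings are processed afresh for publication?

The decomposition occupies the position of the approximation or the database, since every bootstrap sample inherits it. FastICA ordinarily starts from random values, so fresh processing may reject different components and alter the final regression. The interval omits that variation, and a correlation near zero could overstate how reliably the cleaning works. Unlike the earlier cases, this calls for repeating one method from new starts.

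In functional MRI, the randomness of ICA-AROMA persists across cohorts of over a hundred. A subsequent regression procedure, DiCER, amplifies it enough to reverse the sign of the mean correlation with motion. Whether this EEG pipeline varies appreciably remains to be checked.

The laboratory should process the cohort about ten times from ICA onward, using different recorded seeds and estimating the final regressors anew. It should calculate the correlation separately for each repetition. A stable pipeline should give closely grouped values, and in either event the report should give their mean and range.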